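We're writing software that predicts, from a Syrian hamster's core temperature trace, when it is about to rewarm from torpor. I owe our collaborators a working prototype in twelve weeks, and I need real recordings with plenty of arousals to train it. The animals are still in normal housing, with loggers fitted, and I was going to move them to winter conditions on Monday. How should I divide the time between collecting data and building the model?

First make sure that you'll have arousals to collect. Winter conditions alone take about three months to bring on hibernation, which would consume your whole timetable. Underfeeding should be acceptable for a prototype, so pilot a schedule that gives onset in about a month.

Spend weeks one to three writing code while the hamsters acclimate at 5 °C with 8 hours of light daily. Keeping those conditions, select animals of 115–135 g and feed 10 g on the first day, 5 g on the second and 3 g daily afterwards. Randomly assign weight-matched controls to unlimited amounts of the same food. They will show whether restriction brings onset forward in your stock.

Record through week seven, at least every 90 minutes, expecting entry about ten days into rationing. Count spontaneous rewarmings separately from entries, because an animal can become torpid and then stop cycling. Failed arousal can be fatal, so agree now on when to warm and refeed, and exclude assisted rewarmings from training.

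If the animals enter early and keep cycling, use their traces and give weeks eight to twelve to fitting and validation.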